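Staining the nerves on a fly's flight muscles is meant to reveal whether their connections decay with age. But the stain marks membrane, with or without intact synapses. In mutants that fly poorly, branches often lengthen while their synapses deteriorate.

Similarly, malaria cysts in a mosquito's gut are counted to predict infectiousness. In hot conditions, many of those infections never reach the salivary glands. Both methods flatter the outcome, because they stop short of something that success requires.

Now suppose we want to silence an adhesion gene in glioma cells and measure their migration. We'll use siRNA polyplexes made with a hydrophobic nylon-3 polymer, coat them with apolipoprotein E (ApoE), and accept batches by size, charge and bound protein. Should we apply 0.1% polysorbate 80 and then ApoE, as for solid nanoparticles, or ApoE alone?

Our acceptance tests all finish before delivery starts, so a later failure would leave them untouched. Bound ApoE is our gut cyst, and the cell's interior is the salivary gland. Normal size reassures us as falsely as a long nerve branch. We would favour the precoat, see migration continue, and dismiss a gene we had never silenced.

You couldn't deduce this from flies, but polysorbate precoating can abolish uptake of these polyplexes while increasing ApoE binding. They may fall apart in medium, though that is unproven.

So take the second route. Let the complexes form for 30 minutes in 10 mM HEPES, pH 7.2, then add ApoE to 12.5 µg/mL for an hour at room temperature. With this polymer, expect roughly 70% more uptake than from uncoated polyplexes, against little gain with polyethyleneimine, and confirm knockdown before measuring migration.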